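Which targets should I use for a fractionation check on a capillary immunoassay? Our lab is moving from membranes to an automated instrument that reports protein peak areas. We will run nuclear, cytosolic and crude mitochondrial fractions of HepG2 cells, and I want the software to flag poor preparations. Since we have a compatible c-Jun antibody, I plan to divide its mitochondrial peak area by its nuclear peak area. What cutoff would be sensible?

Change the target before setting any cutoff. HepG2 cells keep some c-Jun and Jun-D in their mitochondria, so your numerator includes protein that is supposed to be there. That is a property of the sample, and a capillary will raise the same false alarm as a membrane. Drop both Jun proteins from the flagging rule.

Use histone H3 for nuclear contamination. Chromatin is full of it, whereas mitochondrial DNA has no histone packaging. It measures chromatin carryover, though it won't tell you about leakage of soluble nuclear proteins. Add VDAC1 to identify the mitochondrial fraction.

Run all three fractions at the same protein concentration, choose a separation range that covers a protein of about 15 kDa, and titrate the antibodies as you normally would for the instrument. Expect a large H3 peak only in the nuclear sample and VDAC1 only in the mitochondrial sample. Have the software pass that pattern and flag any mitochondrial H3 peak clearly above background for a trial respin and another run.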